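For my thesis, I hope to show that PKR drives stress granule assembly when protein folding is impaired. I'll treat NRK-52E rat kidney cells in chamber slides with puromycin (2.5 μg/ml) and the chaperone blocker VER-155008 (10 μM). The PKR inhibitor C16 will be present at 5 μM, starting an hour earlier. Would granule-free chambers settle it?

No. In these cells, that dose blocks granules without reducing phosphorylation of PKR's substrate eIF2α, and moves the nuclear proteins HuR and TIA-1 into the cytoplasm.

Compare vehicle, C16, stress and C16 plus stress on your schedule. Alongside granule counts, blot for eIF2α phosphorylation and divide mean nuclear HuR staining by mean cytoplasmic staining. A drop against the matching drug-free chamber reveals relocation. If phosphorylation holds, you cannot credit reduced eIF2α signaling, whatever HuR does. Deplete PKR genetically before naming it in your thesis.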